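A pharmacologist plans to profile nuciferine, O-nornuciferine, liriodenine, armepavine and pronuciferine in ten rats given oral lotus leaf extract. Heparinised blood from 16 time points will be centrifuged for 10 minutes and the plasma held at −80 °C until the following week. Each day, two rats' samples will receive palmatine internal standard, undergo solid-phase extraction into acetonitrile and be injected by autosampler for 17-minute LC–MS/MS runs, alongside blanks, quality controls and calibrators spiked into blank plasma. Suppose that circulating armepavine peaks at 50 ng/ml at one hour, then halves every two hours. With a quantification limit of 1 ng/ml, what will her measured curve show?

The obvious expectation is a rise to 50 ng/ml at one hour, followed by a decline to 25 at three hours, 12.5 at five, 6.3 at seven, 3.1 at nine and 1.6 at eleven. Reaching 1 ng/ml takes about 5.6 half-lives, placing the crossing a little after twelve hours.

That could be undone if the samples changed while awaiting measurement. Two rats supply 32 samples, which take about nine hours to inject, or roughly twelve to fifteen hours with standards and controls. The last extracts therefore wait much longer than the first. To reshape the curve, however, armepavine would have to degrade substantially within that time. Its two-hour half-life in the rat reflects metabolism and excretion, which do not continue in an acetonitrile extract, and it has no readily hydrolysed group. Any solvent evaporation concentrates palmatine too, preserving their ratio, and the quality controls share the wait and would reveal appreciable drift. Ten minutes of centrifugation and about a week at −80 °C likewise give little opportunity for loss.

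The straightforward expectation holds. Within ordinary assay scatter, her curve will peak near 50 ng/ml at one hour and then fall along a straight line on a semilogarithmic plot, with a half-life of about two hours. A twelve-hour sample will be borderline at about 1.1 ng/ml, and later samples should be reported as below the quantification limit.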